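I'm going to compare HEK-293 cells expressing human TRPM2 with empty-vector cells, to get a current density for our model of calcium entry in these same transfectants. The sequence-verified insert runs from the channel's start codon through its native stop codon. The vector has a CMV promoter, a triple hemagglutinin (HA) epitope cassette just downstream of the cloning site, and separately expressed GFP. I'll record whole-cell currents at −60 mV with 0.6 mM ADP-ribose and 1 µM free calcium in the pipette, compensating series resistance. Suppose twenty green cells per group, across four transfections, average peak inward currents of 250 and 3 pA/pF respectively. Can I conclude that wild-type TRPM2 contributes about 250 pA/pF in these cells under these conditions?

The recording measures total inward current divided by membrane capacitance, so the first issue is whether anything besides TRPM2 could produce the difference. Leak, endogenous channels and currents activated by pipette calcium should also appear in green empty-vector cells. At 3 pA/pF, they amount to about 1% of the signal, leaving 247 pA/pF dependent on the insert. Calcium entering through TRPM2 could recruit some additional endogenous current, but the controls already receive 1 µM calcium and show very little.

The downstream HA cassette raises the question of whether the channel is really wild type, since a C-terminal extension would adjoin a domain needed for ADP-ribose gating. However, the verified insert includes its native stop codon. Translation ends before the cassette, and GFP is expressed separately, so the channel carries neither tag.

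Voltage error deserves an estimate because the currents are large. A 15 pF cell would pass about 3.8 nA. With an illustrative series resistance of 5 MΩ and 80% compensation, the error would be about 4 mV. TRPM2 has a nearly linear current-voltage relation reversing near zero, so this means an underestimate of roughly 6%, which is tolerable for an approximate value.

Expression will vary between cells, but twenty cells across four transfections reasonably sample that variation. Overexpression and the chosen agonist concentrations would limit extrapolation to native tissue, yet the claim concerns these same transfectants under these conditions. The figure is also a total cation current, of which calcium carries only part, and the proposed conclusion claims no more than that.

Those results would support the conclusion that wild-type TRPM2 contributes a mean peak inward current of about 250 pA/pF at −60 mV in these GFP-positive cells with this pipette solution. Proceed as planned.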